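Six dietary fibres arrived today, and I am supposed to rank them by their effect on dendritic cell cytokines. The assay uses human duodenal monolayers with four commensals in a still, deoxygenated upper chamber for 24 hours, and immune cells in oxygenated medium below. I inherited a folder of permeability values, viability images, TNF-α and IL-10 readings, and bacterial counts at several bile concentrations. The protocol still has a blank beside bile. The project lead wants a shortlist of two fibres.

The ranking depends on that blank. If the background condition breaks the barrier, my cytokines will largely report injury.

It is tempting to fill it with whatever the sterile wells tolerated. But fasting-strength bile can be lethal to hypoxic epithelium without bacteria, and bacteria can overrun it without bile, even when the two coexist with a healthy monolayer. By insisting on clean single-component controls, I could end up with too little bile and rank the fibres by how much they feed an overgrowth.

First I'll check that the folder covers the finished assay, with dendritic cells, our inoculum and hypoxia. I need replicates at 0, 2, 4 and 8 mM conjugated bile salts, at 4:1 to phosphatidylcholine, plus and minus bacteria. I also want sterile aerobic wells at 0 and 4 mM to expose the oxygen effect. If there are gaps, I'll rerun the plate.

Second, I'll score death from live/dead images, as intact actin proves little. Lucifer Yellow permeability is basal concentration times basal volume, over the product of membrane area, elapsed time and apical concentration. Beside those I'll tabulate cytokines and viability qPCR for each strain, checking damaged wells for failed inoculation.

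Third, I'll judge only the wells with bile and bacteria together. They must resemble the hypoxic wells given neither, within limits drawn from the replicates. The rest are there for explanation.

Fourth, I'll adopt the successful dose closest to 4 mM, with no untested safety discount. A fading strain changes that only if it is one we need for fibre breakdown.

Then I can screen each fibre against a fibre-free well containing both bile and bacteria. Fibres may shift growth, so barrier, viability and counts stay in the screen. The protection is poorly understood and not widely confirmed, so I'll repeat the dose check in another donor before sending the shortlist.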